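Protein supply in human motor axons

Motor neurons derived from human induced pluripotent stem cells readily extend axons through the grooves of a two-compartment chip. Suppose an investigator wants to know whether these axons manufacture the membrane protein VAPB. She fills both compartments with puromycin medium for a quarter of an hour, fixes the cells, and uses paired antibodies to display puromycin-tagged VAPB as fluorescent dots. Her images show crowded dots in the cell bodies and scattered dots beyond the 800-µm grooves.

A dot records where a tagged chain was at fixation. Labelling cell bodies alone can yield dots this far away within a quarter of an hour, possibly through fast transport or the spread of puromycin. Origin must therefore be established by controlling which compartment receives the label.

Three sets of chips are required: axonal puromycin (A), somatic puromycin (S), and axonal puromycin after an axonal translation inhibitor (B). Keep less fluid on the treated side so that flow opposes leakage, match the pulses, and fix at once. Image both sides. Cell bodies must be essentially unlabelled in A and clearly labelled in S.

Measure dots per tubulin-positive axonal area at equal distances from the grooves, using independent differentiations. Local synthesis is supported when A exceeds B, and more firmly when it also exceeds S. About 24 hours of axon-only VAPB siRNA should reduce the dots.

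The ratio (S − B)/(A − B) roughly gauges crossover, and a large value calls for a shorter pulse. Evidence on crossover is narrow, so measure it for each protein and cell type.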